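A cancer vaccine screen is meant to find tumor proteins that rouse killer T cells. In mice, responses to a self-protein can keep building for weeks after those to the carrier virus peak, possibly because few cells recognize it initially. Early sampling can discard a useful candidate.

Neurobiologists tie off a sea slug's nerve to learn where its fibers originate. Transport speeds promise a change in staining within a day, but the informative fading takes about three, probably because it depends on degeneration. Both timetables come from a faster process than the one that matters.

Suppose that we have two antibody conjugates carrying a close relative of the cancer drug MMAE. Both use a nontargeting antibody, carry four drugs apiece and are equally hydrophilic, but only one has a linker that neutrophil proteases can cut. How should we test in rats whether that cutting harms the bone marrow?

Here too a ready-made timetable beckons: one dose, then blood counts within a week. Anything slower than the injury it was built for will look absent. Acute marrow damage corresponds to the antiviral peak or rapid transport, and cleavage damage may be the latecomer, so a harmful linker could be cleared.

With MMAE itself, acute toxicity appears to follow hydrophobicity, while cleavage injury seems to accumulate across doses. Unlike the tied nerve, then, the rats need repeated treatment as well as time. For a related drug this is only a suspicion. To check it, give vehicle or either conjugate at the same tolerated dose on days 1, 8, 15 and 22. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29. Base the decision on the late counts and day 29 marrow histology.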